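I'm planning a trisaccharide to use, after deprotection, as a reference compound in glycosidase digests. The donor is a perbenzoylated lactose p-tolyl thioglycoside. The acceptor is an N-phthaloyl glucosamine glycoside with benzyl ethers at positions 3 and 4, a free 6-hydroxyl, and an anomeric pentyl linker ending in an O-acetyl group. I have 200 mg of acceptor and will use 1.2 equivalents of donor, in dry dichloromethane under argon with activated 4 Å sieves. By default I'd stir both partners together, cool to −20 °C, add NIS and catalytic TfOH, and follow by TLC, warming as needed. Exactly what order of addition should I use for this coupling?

Premixing works when the promoter activates only the donor and the acceptor can sit unharmed beside it, so we should look at what our acceptor carries. It is an O-glycoside with a saturated pentyl linker, so there is no second thioglycoside to activate or transfer, and no alkene for iodonium to attack, as there would be with a pentenyl group. The phthalimide and plain benzyl ethers normally tolerate cold NIS/TfOH. The linker acetate could in principle transfer to the free hydroxyl, but it is a remote primary ester, and with catalytic acid in the cold that should be much slower than glycosylation.

Next we ask whether the donor needs a head start. Perbenzoylation disarms it, but NIS/TfOH routinely activates such donors, and we can warm if it is sluggish. The 2-O-benzoate directs the β linkage through neighbouring-group participation, so we gain no selectivity from preactivation. We would only leave a reactive intermediate waiting without its nucleophile.

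A participating ester and a reactive primary alcohol can give an orthoester, which would be an unwelcome impostor in a reference compound. However, benzoates are less troublesome here than acetates, and TfOH with warming favours rearrangement to the glycoside. Routine NMR of the product would also distinguish the two. With just one free hydroxyl, we have no regioselectivity problem that slow addition could solve.

None of these risks justifies changing the default order. We stir the 200 mg of acceptor and 1.2 equivalents of donor with the sieves in dichloromethane under argon for about 30 minutes, then cool to −20 °C. We add NIS, about 1.5 equivalents relative to acceptor, and finally TfOH, about 0.15 equivalents, dropwise. We follow by TLC, warm as needed, and quench with triethylamine before the usual filtration and thiosulfate wash.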